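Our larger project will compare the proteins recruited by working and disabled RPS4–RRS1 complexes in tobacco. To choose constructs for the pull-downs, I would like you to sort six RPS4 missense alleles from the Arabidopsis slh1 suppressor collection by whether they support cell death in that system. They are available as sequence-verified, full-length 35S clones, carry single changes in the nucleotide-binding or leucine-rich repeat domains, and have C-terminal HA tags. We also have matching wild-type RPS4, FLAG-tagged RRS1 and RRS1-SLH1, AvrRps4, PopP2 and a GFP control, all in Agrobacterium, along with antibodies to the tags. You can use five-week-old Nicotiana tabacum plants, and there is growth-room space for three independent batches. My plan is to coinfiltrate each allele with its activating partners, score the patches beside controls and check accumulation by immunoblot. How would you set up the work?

These alleles were isolated because they suppressed slh1 autoimmunity in Arabidopsis at native expression, so I first need to consider whether a 35S assay in tobacco can sort them fairly. It requires the pair to find working downstream signalling components and the effectors to cause little damage alone. N. tabacum should meet both requirements. Overexpression might let a weak allele kill cells despite its suppressor phenotype, but the pull-downs will use this same system, so its behaviour here is what I need to know.

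My next concern is that abundant RPS4 can trigger death without an effector, which could make an allele look responsive when it is merely autoactive. Coexpressed wild-type RRS1 should restrain that activity, and the pair with GFP in place of effector will show whether it does. An unstable protein could also pass for a disabled one, making it a poor pull-down bait, but the planned immunoblots address that. I doubt the tags are a problem, and the matching wild type will test them directly.

I expect most alleles to lose or weaken cell death, although I cannot predict which. Some may respond differently to RRS1-SLH1 and the effectors, so I would record each trigger separately.

I will go ahead as planned, testing each allele with RRS1-SLH1, with RRS1 plus AvrRps4, with RRS1 plus PopP2, and with RRS1 plus GFP. Each leaf will carry corresponding wild-type and negative controls, with positions rotated and total bacterial density equalised using the GFP strain. I will score about six leaves per combination in each of the three batches, from two to five days after infiltration, and blot parallel patches for HA and FLAG before they collapse. Alleles that consistently fail to kill while both partners accumulate normally will become the disabled constructs, with wild type and any fully active alleles as their working counterparts.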